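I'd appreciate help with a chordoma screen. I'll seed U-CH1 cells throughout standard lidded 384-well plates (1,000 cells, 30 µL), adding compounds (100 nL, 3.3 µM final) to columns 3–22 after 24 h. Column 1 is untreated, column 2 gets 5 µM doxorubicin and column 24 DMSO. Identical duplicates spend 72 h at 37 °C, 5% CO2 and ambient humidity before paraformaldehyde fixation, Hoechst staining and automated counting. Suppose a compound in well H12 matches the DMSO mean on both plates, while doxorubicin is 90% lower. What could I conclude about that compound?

Your comparison depends on column 24 representing what an inactive well at H12 would do. Column 24 is on the outer edge, while H12 is central. With only 30 µL held for 72 hours at 37 °C and ambient humidity, edge wells can lose a substantial share of their volume despite the lid. The concentrated medium is likely to slow growth or kill cells. If that lowered DMSO counts by an illustrative 30%, a compound causing 30% inhibition at H12 would look inactive. Identical duplicates repeat the bias, and doxorubicin can still read 90% lower.

U-CH1 also grows slowly, doubling over several days, so even complete arrest might lower the count by only roughly a quarter to a half. An edge effect could hide much of that. The doxorubicin result mainly shows that you can detect extensive killing.

You could conclude that the compound is unlikely to kill as strongly as doxorubicin at 3.3 µM over this period, but you could not call it inactive, since matching depressed edge controls may mean real inhibition. Compare H12 with the median of nearby interior wells, assuming most compounds are inactive. For the screen itself, scatter DMSO wells through the interior, fill the outer wells with liquid only, and humidify the incubator.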